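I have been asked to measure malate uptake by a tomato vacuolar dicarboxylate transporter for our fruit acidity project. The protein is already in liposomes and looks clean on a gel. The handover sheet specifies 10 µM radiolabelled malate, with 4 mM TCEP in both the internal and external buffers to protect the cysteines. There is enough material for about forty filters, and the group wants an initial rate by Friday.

Before spending filters, I should ask what else in this buffer resembles malate. TCEP has three carboxylates and is in 400-fold excess. Its size is no reassurance, since two arms might occupy the site while the rest points into solvent. I must warn the group that the recipe could make working protein look like empty liposomes.

I will exchange portions of the vesicles into buffers containing no reductant, 0.5 mM TCEP, 4 mM TCEP or 4 mM β-mercaptoethanol. Each gets a protein-free blank. TCEP hydrochloride is acidic, so I will check the final pH and equalise sodium and potassium after neutralising it.

If uptake falls in high TCEP but survives the same amount of β-mercaptoethanol, reduction is an unlikely explanation. Relief of the inhibition by extra malate would point to competition. For Friday's measurement I will omit reductant if the protein tolerates that, or use a level that leaves the initial rate unchanged.

The precedent is a single bacterial carrier, so the tomato protein may be unaffected. These few filters will tell me.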